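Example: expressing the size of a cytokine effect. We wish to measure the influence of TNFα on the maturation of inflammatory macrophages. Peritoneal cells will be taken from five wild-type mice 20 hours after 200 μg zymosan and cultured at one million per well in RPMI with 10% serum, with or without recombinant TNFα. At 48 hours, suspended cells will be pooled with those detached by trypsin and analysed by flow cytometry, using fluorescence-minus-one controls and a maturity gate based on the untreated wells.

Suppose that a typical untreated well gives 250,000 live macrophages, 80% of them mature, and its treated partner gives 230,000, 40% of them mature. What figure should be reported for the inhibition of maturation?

It helps to turn your percentages into counts first. The untreated well contains 200,000 mature and 50,000 immature macrophages, while the treated well contains 92,000 mature and 138,000 immature ones.

TNFα could lower the mature percentage by killing mature cells or making them harder to recover. For that alone to produce 40%, however, the 50,000 immature cells would have to be accompanied by only about 33,000 mature ones, leaving roughly 83,000 in total. You recover 230,000, including 88,000 more immature cells than in the control. Even if all 20,000 missing cells were mature, restoring them would only raise the treated figure to 45%. Hiding much greater death would require substantial compensating proliferation, which is unlikely in these cultures without added growth factor.

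The gate also counts any cells that were mature before plating, which would give a signal even if no maturation occurred in culture. At 20 hours after zymosan, though, resident macrophages have largely disappeared from the lavage and recently recruited, immature cells dominate. If roughly 5–10% were already mature, inhibition of new maturation would be about 53–57%, which changes the interpretation little.

Trypsin could clip some maturity markers, but both wells receive the same treatment, and the controls still resolve as 80% mature. Pooling suspended and detached cells also protects against a shift in adherence, so harvesting is an unlikely explanation for a gap this large.

Report about 50% inhibition, calculated as (80 − 40)/80 and defined as the relative reduction in the mature fraction at 48 hours. Give the underlying change from 80% to 40%, a fall of 40 percentage points, and note that live macrophage recovery was 92% of control. Calculate the figure for each mouse's pair of wells before summarising. The 54% fall in mature cell yield is consistent, but includes the small loss in recovery.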